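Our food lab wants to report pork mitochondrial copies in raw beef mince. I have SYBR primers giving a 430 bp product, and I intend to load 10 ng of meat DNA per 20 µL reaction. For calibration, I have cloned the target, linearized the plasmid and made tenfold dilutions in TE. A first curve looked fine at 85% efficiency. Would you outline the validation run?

First, even out the DNA background. With a 430 bp product, nearly DNA-free calibrators may amplify worse than meat extracts, exaggerating the pork content however good the calibration looks. Put pUC19, checked for primer sites, into the mix for every well, blanks included, at 0.05 ng/µL final. This remedy has little testing beyond microbial and soil DNA, so run an unsupplemented set alongside. Use LinRegPCR to obtain each well's exponential slope of log10 fluorescence per cycle. Accept the calibration when percent efficiencies, 100 × (10^slope − 1), match between calibrators and meat.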